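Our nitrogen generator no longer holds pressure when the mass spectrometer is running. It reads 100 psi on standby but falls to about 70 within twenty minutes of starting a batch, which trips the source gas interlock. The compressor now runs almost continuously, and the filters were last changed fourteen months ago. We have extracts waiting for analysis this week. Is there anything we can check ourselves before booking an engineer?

Yes. The likeliest problem is clogged filters, which are overdue, followed by a leak or a worn compressor. All three can give normal standby pressure that collapses under flow.

- Replace the intake and coalescing filters, with the unit switched off and depressurized. Clear the cooling vents too.
- Brush soapy water over the gas fittings while gas is flowing, and recut or replace leaking tubing. Listen for a condensate drain that hisses constantly, which means it is stuck open and needs cleaning or replacing.
- Compare the method's total gas demand with the generator's rating, particularly if anyone has changed the settings or connected another instrument.

The quickest way to locate the fault is to disconnect the instrument and draw the rated flow through a valve and flowmeter for thirty minutes, venting to an extraction hood. If pressure holds, look downstream. If it sags with new filters and no leaks, book the engineer, as the compressor probably needs rebuilding. Give them the running hours so they can bring the right kit.

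Meanwhile, keep the extracts in the freezer and leave the interlock enabled. You can run from a regulated, high-pressure liquid nitrogen dewar with a gas outlet. A full-size cylinder lasts only about eight hours at 20 L/min.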